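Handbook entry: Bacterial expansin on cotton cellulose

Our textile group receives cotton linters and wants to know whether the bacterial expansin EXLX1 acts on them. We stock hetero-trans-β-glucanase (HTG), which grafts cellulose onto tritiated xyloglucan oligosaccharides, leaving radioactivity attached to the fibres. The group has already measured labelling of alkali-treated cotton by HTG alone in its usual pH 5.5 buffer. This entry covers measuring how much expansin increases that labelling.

Choose the pH by the contrast with and without expansin. At HTG's optimum, pH 5.5, stimulation is insignificant, so responsive cotton could look unresponsive. Expect the strongest stimulation at pH 4.5 and moderate stimulation at 6 and 6.8. The dip is unexplained, and the evidence is limited to one protein pair in vitro, so confirm it on your material.

1. Prepare succinate buffers for final pH values of 4.5, 5.5, 6 and 6.8. Adjust them using scaled-up mock mixtures, because phosphate from the next step shifts the pH.
2. At each pH, wet triplicate 20 mg portions of alkali-treated, washed cotton with 20 µl of phosphate-buffered saline, with or without 400–800 ng of fresh expansin. Include inactive-HTG blanks to measure background.
3. Add 10 µl containing HTG, 1 kBq of tritiated oligosaccharide, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA). BSA appears to stop HTG becoming immobilised on cellulose. Without it, any added protein might mimic expansin.
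4. Incubate sealed for 24 hours at 22°C, staying within HTG's linear range so that counts reflect rate. Stop with 30% formic acid.
5. Remove noncovalently bound label with 6 M NaOH for 12 hours at 20°C, then 6 M NaOH for one hour at 100°C, then running water overnight. Use alkali-resistant vessels and face protection.
6. Scintillation-count the cotton, subtract blanks and calculate R = counts with expansin / counts with buffer. Adopt the pH with the largest reproducible R and counts well above background.
7. Check specificity. Genuine stimulation rises with dose, survives extra BSA and disappears when soluble xyloglucan replaces cotton. Expansin without HTG should give only background.
8. When comparing expansin preparations, run a reference dose curve alongside, because the response need not be linear.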